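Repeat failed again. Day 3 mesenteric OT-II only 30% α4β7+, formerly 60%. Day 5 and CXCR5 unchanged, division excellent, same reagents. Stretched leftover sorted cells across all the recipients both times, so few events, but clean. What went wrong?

My best bet is that you transferred fewer cells per mouse. You might expect less competition to favor α4β7, but small OT-II transfers, around 5,000 cells, can give a lower day 3 α4β7+ fraction in mesenteric nodes than 50,000 to 200,000. The gap closes by day 5 and CXCR5 frequency is little affected, which fits your pattern. This applies to i.p. OVA plus poly(I:C) and is less certain with other regimens. Your normal day 5 also argues against a failed antibody.

Sampling noise comes next. With 20 donor events, 30% carries roughly 20 percentage points of uncertainty either way, although two low runs make chance less convincing. Leftover cells may also have suffered while waiting, but excellent division puts that last.

First, calculate the actual dose in each run and plot it against α4β7. Then pool the day 3 events within each run and compare old and new at matched divisions. Check that host α4β7 looks the same and exclude CD45.1/CD45.2 staining artifacts, since a few stray host cells can dilute a small donor gate.

Next time, use freshly sorted, counted cells and compare the original and stretched doses on days 3 and 5 in three or four mice each. Acquire the whole mesenteric sample, aiming for at least 200 donor events. If the original dose restores 60%, fix that dose and use fewer recipients when cells run short. Report the early value as dose-dependent, since large transfers exaggerate it and your 30% may be valid. If both stay low, try fresh OVA and adjuvant aliquots.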